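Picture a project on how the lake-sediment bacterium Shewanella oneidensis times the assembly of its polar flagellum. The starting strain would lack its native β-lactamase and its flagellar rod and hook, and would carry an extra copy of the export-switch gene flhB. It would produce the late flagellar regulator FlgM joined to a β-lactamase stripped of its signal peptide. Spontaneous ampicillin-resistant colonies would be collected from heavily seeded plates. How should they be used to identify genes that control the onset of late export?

The procedure follows from what the plate demands. A cell survives if enough enzyme gets into its periplasm. The total frequency of such survivors is thus the frequency of mutants using the flagellar exporter plus the frequency of those using anything else. Only the first term bears on the question, and colony counts give only the sum.

Both terms matter in Salmonella lacking the rod, hook and export inhibitor Flk. With two flhB copies, that organism yields export-pore mutants together with secY mutants, which very likely use the general Sec pathway. The balance in Shewanella cannot be read off from Salmonella. If similar escapes occur, however, sequencing survivors and calling every hit a timing gene would assign flagellar roles to unrelated proteins.

Removing the exporter eliminates resistance in the first group and leaves it in the second. That gives the following steps.

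1. Find an ampicillin concentration that stops the parent, and select from several independent cultures so that the isolates are not all siblings.
2. Purify large and small colonies for variety. Pick randomly instead if you want proportions.
3. Delete fliP, which encodes an essential part of the export pore, in a copy of each isolate. Retest it beside the original and the parent on the selection medium. Every later conclusion depends on this comparison.
4. Put aside isolates that keep their resistance. Examine secY and the junction upstream of the fusion, where a deletion could have added a signal peptide.
5. Map and sequence the isolates that lose resistance. Cover flhB, the hook-length ruler gene fliK, and the pore genes fliP, fliQ and fliR, while following the mapping wherever it leads.
6. Delete fliK in the original flagellar isolates to learn whether they need the ruler. The Salmonella pore mutants do, despite having no hook, but that requirement alone does not locate a mutation.

Finally, rebuild each candidate allele in a fresh parent. When it reproduces resistance that depends on fliP, accept it as flagellar and study its effect on timing.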